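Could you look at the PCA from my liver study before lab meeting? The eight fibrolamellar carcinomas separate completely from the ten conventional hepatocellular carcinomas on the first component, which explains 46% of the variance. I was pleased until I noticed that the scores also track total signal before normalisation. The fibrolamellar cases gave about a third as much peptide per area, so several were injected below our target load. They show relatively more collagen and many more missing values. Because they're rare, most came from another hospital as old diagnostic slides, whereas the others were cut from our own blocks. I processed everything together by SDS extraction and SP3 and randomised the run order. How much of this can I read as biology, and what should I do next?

You can't yet read PC1 as biology, because tumour type is confounded with source and loading. My best bet is that it largely reflects poor recovery from the old diagnostic slides, which were probably H&E stained and coverslipped, and may be thinner than your sections. Adding DTT and iodoacetamide to H&E lysate before SP3 can cut peptide yield severalfold and make samples cluster by stain, probably because of eosin. Joint processing and randomisation can't remove that, and neither can normalisation. Fibrolamellar tumours do have collagen-rich bands, so some of the collagen and lower yield is probably real, but poor recovery of cellular protein would look similar.

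Before lab meeting, I'd do these checks:

- Check when you reduced and alkylated. Confirm staining, thickness and age, then colour the PCA by those, hospital and injected amount. Any fibrolamellar case from your own blocks is especially informative if it still clusters with the others at full load.
- Repeat the PCA using only proteins measured in all 18, renormalised, without imputation and then without collagens. Separation that still tracks signal within each group is suspect.
- Look for the expected increases in PRKACA, KRT7 and CD68. These would show that biology survives, without validating the rest of the list.

Then I'd work through these at the bench:

- Reinject a few conventional digests at the lowest fibrolamellar load and project them onto the existing PCA. This is the quickest test of how much loading explains.
- Compare old diagnostic slides with fresh sections from three or four of your own conventional cases at matched load. Proteins that shift should be flagged in your tumour comparison. If you alkylated first, split these lysates and, for one half, reduce and alkylate on the beads after the SP3 protein washes. That should remove the loss due to H&E, but confirm it in liver by measuring peptide per area. If it works, redo both groups that way from spare slides or lysate not yet reduced and alkylated.
- Request fresh unstained sections from the fibrolamellar blocks and dissect tumour-rich areas in both groups. Failing that, ask the same hospital for conventional cases on slides of similar age and stain.

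Avoid ComBat here, since removing the hospital effect would also remove much of the tumour difference, and don't interpret missing proteins as downregulated. At the meeting, show the PCA beside the plot of PC1 against total signal, and describe the separation as provisional until you have matched material.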